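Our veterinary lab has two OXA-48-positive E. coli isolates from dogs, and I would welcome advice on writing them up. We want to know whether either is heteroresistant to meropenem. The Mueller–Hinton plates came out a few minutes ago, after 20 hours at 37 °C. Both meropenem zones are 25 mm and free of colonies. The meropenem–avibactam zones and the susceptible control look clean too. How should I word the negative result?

Please list both as undetermined for now, since OXA-48 producers can look clean overnight and show colonies a day later. Photograph every plate, keep today's diameters for categorisation and continue incubating to 40 hours altogether. Any discrete E. coli colonies inside the meropenem zone then make that isolate screen-positive, pending confirmation. Clear control and combination zones at that point argue against mere drug decay, and growth within the control zone calls for a rerun. Only if the meropenem zone stays empty should you write "screen-negative at 40 hours", which still cannot rule out very rare survivors.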